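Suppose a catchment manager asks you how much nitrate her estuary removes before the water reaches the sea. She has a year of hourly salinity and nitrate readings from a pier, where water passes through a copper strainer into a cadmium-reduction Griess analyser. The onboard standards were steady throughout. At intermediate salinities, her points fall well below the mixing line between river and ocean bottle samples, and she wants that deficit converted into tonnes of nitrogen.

Before you calculate anything, ask whether the strainer created the deficit. Copper inlets can depress these readings by a fifth to nine-tenths, probably because estuarine thiols and chloride preserve Cu(I), which breaks down the dye's diazonium precursor. Clean standards miss this, even when pumped through the strainer.

So feed fresh pier water through that inlet and an all-plastic one, with normal standing times, from low tide to high. Percentage bias is 100 × (copper/plastic − 1). If the loss exceeds replicate scatter, she needs new measurements through plastic. No single multiplier repairs an error that changes with salinity.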